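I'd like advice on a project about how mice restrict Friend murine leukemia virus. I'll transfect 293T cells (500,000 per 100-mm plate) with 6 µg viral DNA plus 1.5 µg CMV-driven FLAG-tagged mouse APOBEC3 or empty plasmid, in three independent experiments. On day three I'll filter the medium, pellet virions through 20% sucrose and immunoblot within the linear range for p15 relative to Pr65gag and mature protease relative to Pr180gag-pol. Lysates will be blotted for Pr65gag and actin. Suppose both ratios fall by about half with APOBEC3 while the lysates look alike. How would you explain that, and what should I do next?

The obvious reading is that APOBEC3 impairs virion maturation. Less mature protease relative to Gag-Pol suggests reduced autoprocessing, which would in turn explain less cleavage of Pr65gag to p15.

Could APOBEC3 simply reduce viral expression or particle release? Either would lower the total signal, but each ratio compares product with precursor in the same pellet, so yield and loading cancel within the linear range. Similar lysate Gag and actin also argue against poor expression or substantial toxicity, while filtration and the sucrose cushion limit precursor carried over in debris.

Next, blot the pellets for FLAG to check packaging, and titrate APOBEC3 towards the levels found in mouse cells. Test a deaminase-inactive mutant, look for association with Gag-Pol by co-immunoprecipitation with and without RNase, and measure infectivity per particle. These will address mechanism and relevance to restriction in mice.

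A reproducible halving of both ratios supports reduced viral protein processing in this system, with impaired release of protease from Gag-Pol as the leading explanation.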